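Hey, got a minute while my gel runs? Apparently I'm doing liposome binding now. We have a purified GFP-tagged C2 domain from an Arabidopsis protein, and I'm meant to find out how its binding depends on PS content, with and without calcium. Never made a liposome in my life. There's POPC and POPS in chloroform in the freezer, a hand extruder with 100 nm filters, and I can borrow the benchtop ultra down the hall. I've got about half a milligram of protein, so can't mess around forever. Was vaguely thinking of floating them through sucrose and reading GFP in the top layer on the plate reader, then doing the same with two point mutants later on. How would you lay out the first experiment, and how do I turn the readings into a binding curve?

Flotation is a good choice, and twelve tubes need only about 40 µg of protein.

- Dry POPC with 0, 5, 10, 20, 30 and 40% POPS under nitrogen, then vacuum for an hour. Hydrate to 2 mM in HEPES-buffered saline and extrude 21 times.
- Incubate 0.5 µM protein with 0.5 mM lipid in 150 µl for 20 minutes, with 0.5 mM calcium or 1 mM EGTA.
- Adjust to 30% sucrose, then overlay with 200 µl of 25% and 50 µl buffer, keeping calcium or EGTA throughout. Spin at 200,000 g for an hour.
- Collect and read the top 100 µl.

Subtract a no-liposome control, divide by volume-corrected input, and fit fraction bound against PS percentage with a Hill curve. Repeat twice, then test your mutants near the midpoint.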